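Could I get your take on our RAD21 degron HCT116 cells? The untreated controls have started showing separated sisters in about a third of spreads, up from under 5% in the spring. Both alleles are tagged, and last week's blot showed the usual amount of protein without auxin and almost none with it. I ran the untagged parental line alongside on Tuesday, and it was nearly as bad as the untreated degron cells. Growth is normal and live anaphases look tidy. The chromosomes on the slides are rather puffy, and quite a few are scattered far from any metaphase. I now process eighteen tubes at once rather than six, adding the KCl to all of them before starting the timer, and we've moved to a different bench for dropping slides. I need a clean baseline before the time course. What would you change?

I'd shorten and standardize the hypotonic step. With eighteen tubes, the first ones sit in KCl well beyond the timed interval, and overswelling would explain the puffy chromosomes, scattering and separated sisters. The affected parental line and tidy anaphases both point to the preparation, so I wouldn't rederive the cells.

Go back to six tubes per batch, starting the timer at the first addition. Use your spring timing, or about 10 minutes in 75 mM KCl at 37°C. End it by gently mixing in a tenth volume of fresh 3:1 methanol to acetic acid before spinning, because swelling otherwise continues in the centrifuge.

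The new bench is the second suspect, since higher humidity slows drying and increases spreading. Aim for roughly 50% humidity, away from vents, and drop from just a few centimeters.

To separate the two, split one parental harvest between strictly timed KCl and your longest current exposure, then drop both at each bench and score 50 to 100 spreads blind. Any fixed pellets left from spring offer an even quicker bench test. If separation stays high throughout, make fresh KCl and fixative and check that colcemid exposure hasn't lengthened.

Once both untreated lines are below 5%, confirm that auxin still gives clear separation. For the time course, fix each sample on schedule, store at −20°C, and drop them together.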